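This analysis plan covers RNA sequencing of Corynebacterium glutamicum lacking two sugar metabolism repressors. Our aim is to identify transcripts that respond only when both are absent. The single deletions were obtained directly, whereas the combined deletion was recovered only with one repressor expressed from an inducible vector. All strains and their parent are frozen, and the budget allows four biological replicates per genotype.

We will first attempt vector removal, since needing it during construction does not establish dependence, and basal repressor expression could conceal responsive genes. Independent cultures will be passaged without selection or inducer, screened for antibiotic sensitivity and verified by PCR. Parental, vector-bearing and cured genomes will be compared. Any unintended mutation will be complemented to assess growth and recreated alone to assess transcription. Libraries will come from vector-free strains grown without additives. If only a control loses the vector, or cured clones are severely impaired or suppressor-dependent, we will use depletion and quantify remaining repressor.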